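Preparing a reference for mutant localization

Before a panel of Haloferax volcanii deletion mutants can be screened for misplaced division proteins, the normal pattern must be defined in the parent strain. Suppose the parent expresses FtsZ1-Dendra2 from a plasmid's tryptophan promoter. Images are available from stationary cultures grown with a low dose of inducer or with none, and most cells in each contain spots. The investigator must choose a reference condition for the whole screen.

Equally common foci can be different structures. Stationary-phase leak yields multiple small spots that disappear within roughly 12 hours of regrowth. Continuous induction, however mild it seems, can yield solitary, lasting foci around tenfold brighter, probably inclusion bodies. Neither stationary sample is a sound reference.

Instead, preculture a trpA-positive strain without tryptophan, dilute, and titrate from 0 to 0.25 mM. Compare spot number and brightness at 0, 6, 12 and 18 hours using fixed, unsaturated settings. Choose a regrown condition showing rings without persistent bright foci. Evidence across strains is lacking, so check each mutant likewise.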